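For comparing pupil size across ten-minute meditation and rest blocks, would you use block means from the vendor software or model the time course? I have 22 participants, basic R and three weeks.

Use block means as your main test, but compute them in R, since vendor averages can include blink artefacts. That fits comfortably into three weeks.

- Set zeros to missing, trim 100 ms around blinks, interpolate gaps under 500 ms and average into one-minute bins, dropping any that are over half missing.
- Run a paired t-test on each person's condition means, and plot the bins with confidence intervals.
- If change over time matters, add a paired test of each person's slopes. A GAMM is only worthwhile if the curve's shape is your main question.

Compare eye closure and gaze position between conditions, because lowered lids during meditation can mimic a smaller pupil. Check block order too, as pupils shrink with drowsiness.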